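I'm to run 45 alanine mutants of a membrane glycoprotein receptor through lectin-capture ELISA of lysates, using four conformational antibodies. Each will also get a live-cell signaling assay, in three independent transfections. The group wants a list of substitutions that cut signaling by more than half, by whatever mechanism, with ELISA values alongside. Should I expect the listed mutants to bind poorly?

One bad transfection could mimic a defect, but three independent ones should expose that.

I do notice that binding will be measured on extracted protein, and such readings needn't describe the protein in place. Lysate ELISA can, for unknown reasons, pass mutants that look misfolded in cells. That would mislead me if I used a pass to declare a fold intact.

It may well happen here, so I shouldn't count on poor binding: some inactive mutants could bind normally. But membership of the list depends only on signaling, and a misfolded mutant belongs there as much as any other inactive one. Staining cells couldn't add or remove an entry. I'll proceed as planned, and enter the ELISA values as binding after solubilization and capture.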